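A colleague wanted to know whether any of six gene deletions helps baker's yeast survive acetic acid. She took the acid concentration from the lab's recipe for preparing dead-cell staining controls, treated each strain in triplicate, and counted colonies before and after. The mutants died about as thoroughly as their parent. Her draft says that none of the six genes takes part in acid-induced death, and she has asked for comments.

The concentration came from a recipe meant to guarantee death, so it may far exceed what full killing requires. Doses that kill equally need not be equally open to rescue. In stationary yeast given only glucose, killing levels off near 10 mM, and using 110 mM can hide roughly a thousandfold protection. Acetic acid also changes its mode of killing with dose. Whether that hides anything for these genes is unknown, and more replicates cannot settle it.

She should titrate the acid on the parent, holding pH, culture age, density, temperature and time constant. She should then choose the lowest dose that reaches maximal killing, plating enough cells to distinguish a real plateau from the detection limit, and test all strains at both this dose and the original.

At each dose, survival S is final divided by initial colony-forming units, and protection is log10(S_mutant / S_parent). She should compare protection between doses with confidence intervals. Until then, the draft can say only that no protection was detected at the concentration used.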